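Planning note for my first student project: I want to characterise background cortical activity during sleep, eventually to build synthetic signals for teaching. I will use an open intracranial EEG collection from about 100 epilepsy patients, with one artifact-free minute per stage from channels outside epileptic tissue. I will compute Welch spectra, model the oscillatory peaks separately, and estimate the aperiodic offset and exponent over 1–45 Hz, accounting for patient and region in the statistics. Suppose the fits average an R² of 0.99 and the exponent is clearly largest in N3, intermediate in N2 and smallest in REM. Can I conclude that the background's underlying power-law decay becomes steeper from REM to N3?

Several possible objections are already handled. One minute gives about sixty overlapping two-second Welch windows, enough for a stable spectrum over this range. Accounting for patient and region addresses uneven electrode coverage and correlated channels. Epilepsy and medication limit generalisation, although excluding epileptic tissue makes the collection reasonable for teaching. Slow waves in N3 are more awkward, because a peak at the 1 Hz boundary is difficult to model and can tilt the fit.

The larger issue is that a fitted exponent describes an underlying power law only if the background is straight on log-log axes throughout the fitted range. Intracranial spectra commonly have a knee within 1–45 Hz, being relatively flat below it and falling steeply above it. A model with only an offset and an exponent averages those two portions.

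Consider a background proportional to 1/(k³ + f³), where k is the knee frequency. With k at 15 Hz, much of the range is nearly flat and the fitted line is shallow. With k at 3 Hz, most of the range is falling and the line is much steeper. The high-frequency exponent is three in both cases. Since the knee reflects a characteristic timescale, and cortical activity slows in deep sleep, a moving knee could plausibly produce the entire ordering from REM to N3.

An R² of 0.99 does not exclude this. The overall fall in power dominates the variance, and broad fitted peaks can absorb the remaining curvature. The distinction also matters for synthesis, since a pure power law would give the teaching signals the wrong temporal structure.

The result therefore supports a steeper average slope over 1–45 Hz in N3, but the stronger conclusion risks mistaking a knee shift for an exponent change. The same spectra should be refitted with a knee free to vary by stage, and the residuals of both models compared across frequency. Steeper underlying decay is a defensible reading only if the ordering survives in the model that captures the shape.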